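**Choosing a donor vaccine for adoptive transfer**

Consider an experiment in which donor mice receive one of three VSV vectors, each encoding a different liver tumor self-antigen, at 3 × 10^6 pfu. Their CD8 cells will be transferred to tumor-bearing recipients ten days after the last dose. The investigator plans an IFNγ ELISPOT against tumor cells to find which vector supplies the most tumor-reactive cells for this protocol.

Assay the donors on day 10, at the dose the transfer protocol uses. A harvest near day 30 is needed when the question is whether an antigen is immunogenic at all, since reduced-dose responses can take weeks to surface. Here the cells leave the donor on day 10, so a response arising there later cannot alter the choice.

Subtract unstimulated spots from tumor-stimulated spots and express the difference per million CD8 cells. Select the vector with the highest day 10 count that clearly exceeds a matched irrelevant-vector control.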